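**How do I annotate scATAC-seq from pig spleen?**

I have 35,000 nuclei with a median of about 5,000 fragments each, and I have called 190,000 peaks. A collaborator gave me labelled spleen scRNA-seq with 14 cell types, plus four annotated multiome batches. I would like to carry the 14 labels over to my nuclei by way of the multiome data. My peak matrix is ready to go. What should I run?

Go back to your fragment files and build gene activity scores first. That choice may matter more than which transfer algorithm you run.

Peaks are tempting because they include distal enhancers, and the multiome "bridge" means your features need not match the RNA genes. However, 5,000 fragments spread over 190,000 peaks leave almost every entry at zero. Pooling by gene can give fewer wrong labels, probably because it removes more noise than signal.

1. Count fragments across each gene body and 2 kb upstream. Use the same pig annotation and normalization for your nuclei and the multiome, giving Z_query and Z_bridge.
2. Make a 14-column matrix Y for the reference, with +1 for each cell's own type and −1 elsewhere.
3. Fit Y ≈ X_ref B by partial least squares (PLS), where X is normalized RNA. Begin with 14 components and tune by cross-validation.
4. Calculate X_bridge B and rescale the columns to be comparable, giving S. Leave these scores continuous.
5. Fit another PLS model, S ≈ Z_bridge C. This is why you still need the multiome: it shows how accessibility relates to RNA-defined identity.
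6. Rescale Z_query C and take each nucleus's highest score as its label. If you cluster the scores, setting negatives to zero first usually helps.

If you prefer Seurat bridge integration, compute the bridge's ATAC reduction from gene activity and project your nuclei into that.

Support for this choice comes from a single human tissue, so test it in pig. Map the two annotations to common categories, let each batch be the bridge in turn, and predict the other three from ATAC alone. Compare peaks with gene activity by averaging the per-type error rates, and choose your normalization the same way. Peaks could still win with deeper sequencing, better peak selection or subtypes that differ mostly at enhancers.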